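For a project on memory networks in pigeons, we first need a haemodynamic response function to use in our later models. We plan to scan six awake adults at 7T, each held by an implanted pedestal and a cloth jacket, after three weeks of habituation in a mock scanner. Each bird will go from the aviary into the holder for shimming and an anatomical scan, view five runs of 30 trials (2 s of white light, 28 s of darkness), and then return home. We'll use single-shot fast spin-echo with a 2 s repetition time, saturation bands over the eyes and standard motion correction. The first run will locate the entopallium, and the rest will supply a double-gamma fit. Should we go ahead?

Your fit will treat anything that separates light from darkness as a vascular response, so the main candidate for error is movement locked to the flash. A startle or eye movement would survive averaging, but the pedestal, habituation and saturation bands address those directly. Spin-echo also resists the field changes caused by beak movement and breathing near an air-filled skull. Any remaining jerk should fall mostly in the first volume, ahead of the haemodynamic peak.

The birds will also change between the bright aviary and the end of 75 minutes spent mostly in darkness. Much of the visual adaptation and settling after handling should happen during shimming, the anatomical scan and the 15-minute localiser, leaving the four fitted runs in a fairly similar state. That shared state could be sleep, however, so it matters whether anything in a trial makes the light worth attending to. Nothing does, and three weeks of habituation will have removed much of the novelty. Closed eyes would probably weaken the average, while rejecting sleepy trials might leave too few to fit.

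Two things here are experimental findings and cannot be worked out beforehand. Habituated pigeons commonly doze during passive viewing, and they can drink with the skull fixed without spoiling the images. The benefit of rewarding them rests on limited evidence, and its size is uncertain.

Go ahead once each trial carries a reward. Obtain approval to withhold water the night before, give a sip of about 0.2 ml during every flash, and return free water after the session. Record drinking with a piezoelectric sensor under the jaw, and check the bird if it stops. Keep your acquisition and fit, but report that the curve reflects light and water together, since they always coincide.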